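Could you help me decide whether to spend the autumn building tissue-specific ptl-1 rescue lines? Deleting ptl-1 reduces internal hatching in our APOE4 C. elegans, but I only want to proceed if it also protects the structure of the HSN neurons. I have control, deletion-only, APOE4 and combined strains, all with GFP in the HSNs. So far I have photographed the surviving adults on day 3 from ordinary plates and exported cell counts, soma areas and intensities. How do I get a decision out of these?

A quick verdict from those exports could mistake an effect of the deletion for a change in neuronal health. Deleting ptl-1 alone makes the soma look larger and dimmer without increasing internal hatching (bagging), and cell counts miss neurons that remain present with misshapen axons. Your survivors also omit the worst affected animals, and internal larvae may distort their neurons. Base the decision on proximal axon path in a new cohort.

1. Sterilize all four strains with FUdR from mid-to-late L4. Image about 80–100 animals each on adult day 3 and code the files.

2. Study the roughly 11 µm between soma and vulval muscles in controls. Accept both a thick anterior segment that turns ventrally at a right angle and a thin segment that runs directly ventrally.

3. Mark any extra turn near 90°, atypical stretch near 45° or anterior hook as abnormal, even in an unbroken axon.

4. Divide abnormal axons by scored axons and compare genotypes with a chi-squared test on the counts. Trace path length as support, since affected axons tend to be longer.

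5. Tally blebbing, beading and missing processes or cells separately. These can track dysfunction by day 3, but do so inconsistently. Both APOE4 and the deletion dim GFP, so look for missing somas with differential interference contrast optics.

6. Score bagging in unsterilized siblings. A useful readout should order the strains similarly, with deletion-only animals near control.

7. Image L4 and day 1 animals, and measure soma distance from the vulva and nerve cord. The bends resemble guidance errors but should accumulate in adulthood. Defects already present at L4, or displaced somas, would suggest a developmental cause.

Build the lines if the combined strain shows less damage than APOE4 alone on a readout that passes these checks. Support for path scoring comes from one laboratory and applies to populations, so describe an improvement as reduced age-related axon dysmorphia, without claiming that cell death was prevented.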